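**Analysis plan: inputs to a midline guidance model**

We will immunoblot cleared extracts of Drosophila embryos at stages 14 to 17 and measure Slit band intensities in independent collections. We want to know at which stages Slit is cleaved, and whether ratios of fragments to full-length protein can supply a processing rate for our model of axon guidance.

Band ratios will not be converted into a cleavage rate. Some embryo extracts rarely display Slit-C despite cleavage, so its ratio to full-length Slit could wrongly set that rate to zero.

Each sample will be probed with anti-Slit-N at 1:50,000 and anti-Slit-C C555.6D at 1:100. Because findings are inconsistent across laboratories, a pilot will determine whether our preparation shows Slit-C near 40 kDa, near 80 kDa or at neither position. An 80 kDa signal will be accepted if it is almost lost in amontillado mutants. Samples lacking both fragments will be rerun beside a positive control.

If Slit-N is the only fragment, we will blot hot-SDS pellet extracts and medium from dissociated embryos, retaining any positive fraction in later collections. Missing Slit-C will be coded as undetected and will not justify a degradation term.

Slit-N shows that cleavage occurs but does not give the fraction cleaved. The model will therefore include cleavage at every stage with Slit-N, with its rate varied over a broad range.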